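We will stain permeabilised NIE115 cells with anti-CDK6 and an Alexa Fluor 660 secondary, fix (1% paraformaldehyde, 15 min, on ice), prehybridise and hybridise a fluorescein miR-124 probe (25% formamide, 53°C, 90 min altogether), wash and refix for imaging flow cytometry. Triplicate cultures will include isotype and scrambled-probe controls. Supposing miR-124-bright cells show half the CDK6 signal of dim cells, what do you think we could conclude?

The natural reading is that cells with more miR-124 contain less CDK6, as expected if the microRNA represses this target.

That could be undone if warm formamide stripped the antibodies and left mainly background. However, they are crosslinked in place before hybridisation, and 90 minutes at 53°C in 25% formamide is mild compared with the conditions normally used to reverse formaldehyde crosslinks. A tethered antibody no longer needs to keep its binding shape, and the Alexa dye does not depend on protein folding to fluoresce. Bright and dim cells also go through the treatment in the same tube, so any modest loss should affect both in similar proportion. To create your result, stripping would have to favour the miR-124-bright cells, and there is no good reason it would.

The natural reading holds. With signals above the isotype and scrambled-probe controls and agreement across the three cultures, you can conclude that miR-124-bright cells have roughly half as much CDK6, an inverse association consistent with repression by miR-124.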